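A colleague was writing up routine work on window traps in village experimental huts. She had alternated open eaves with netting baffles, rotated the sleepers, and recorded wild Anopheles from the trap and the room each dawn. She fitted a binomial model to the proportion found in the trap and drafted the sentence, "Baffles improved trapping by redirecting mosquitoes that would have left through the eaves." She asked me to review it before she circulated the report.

That sentence could credit the trap with mosquitoes it never caught. The proportion can gain around 20 points on an unchanged or smaller trap catch, simply because the room yields fewer. Her rotation and binomial test cannot distinguish this from redirection.

I asked her to set out trap, room and combined counts per hut-night, with any culicines listed separately. Each needs a baffled-to-open ratio and confidence interval, adjusted for hut, sleeper and date. The pooled odds ratio is the trap ratio over the room ratio, so she can then see which contributes more.

Those counts should decide the sentence. Redirection stays plausible if the trap count rose and the combined count did not fall. If the room count fell with no rise in the trap, she should write, "The proportion increased because room collections were smaller, possibly through restricted entry. Increased capture was not demonstrated."

I added that baffles have behaved inconsistently across laboratories, so her huts may differ. She should check whether her own trap interval still allows a worthwhile gain.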